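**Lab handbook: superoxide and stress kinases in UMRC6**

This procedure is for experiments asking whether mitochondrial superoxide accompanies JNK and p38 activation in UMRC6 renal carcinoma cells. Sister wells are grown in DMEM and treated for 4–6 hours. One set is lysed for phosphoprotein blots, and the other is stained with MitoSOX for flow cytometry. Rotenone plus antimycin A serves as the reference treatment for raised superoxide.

A hurried run in normal DMEM could wrongly condemn the dye, or suggest that kinases respond without superoxide. Some renal carcinoma lines barely gain MitoSOX signal from these inhibitors over this period unless glucose is removed, whereupon they gain a great deal. Removal alone changes little. Our default control is therefore glucose-free.

1. **Prepare glucose-free DMEM and add glucose back to half.** Use the same dialyzed serum in both, because ordinary serum carries glucose.
2. **On your first run, assign vehicle and inhibitor wells to each medium.** Reports from different labs are mixed, so you need to see how your own stock responds.
3. **Rinse, change the medium and treat for four hours.** Use 0.5 µM rotenone plus 100 µM antimycin A, or matching solvent. That is far more antimycin than usual, but the pattern has not been demonstrated at other doses.
4. **Stain with 5 µM MitoSOX for 30 minutes, then wash with PBS.** Keep the timing equal so that wells are comparable.
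5. **Collect the cells and add a far-red viability dye.** UMRC6 expresses abundant SLC7A11, and such cells die from glucose withdrawal within this window. Propidium iodide is unsuitable because its emission overlaps that of MitoSOX.
6. **Compare live-cell medians against vehicle in the same medium.** This separates the inhibitor response from the medium change. Do not substitute H2DCFDA, whose signal rises in starved SLC7A11-high cells without inhibitors.
7. **Match each lysate to its flow sample.** Starvation can itself activate stress kinases, so the blots also need a vehicle lane for each medium. Never score a flat MitoSOX reading as proof of no superoxide.
8. **Fix the control for later runs.** Use normal DMEM if the inhibitors clearly shift the signal there. If they do so only without glucose, enter the glucose-free version in your protocol.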